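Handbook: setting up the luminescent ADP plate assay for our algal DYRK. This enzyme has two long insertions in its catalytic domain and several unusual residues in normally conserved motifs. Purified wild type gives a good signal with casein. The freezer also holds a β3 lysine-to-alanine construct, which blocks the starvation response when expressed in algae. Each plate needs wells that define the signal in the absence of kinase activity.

1. Treat the lysine mutant as untested. In a divergent DYRK it can block a cellular response yet remain about half active. How often is unknown.
2. Purify it alongside activation-loop tyrosine-to-phenylalanine and catalytic-aspartate mutants, so you have alternatives.
3. Run replicate wells with equal enzyme, including wild type and a mock purification. Keep reaction and detector linear, because saturation hides differences.
4. Calculate 100 × (mutant − mock)/(wild type − mock) to remove background.
5. Adopt a well-behaved mutant near zero, even one without a cellular effect, since inactive proteins need not interfere.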